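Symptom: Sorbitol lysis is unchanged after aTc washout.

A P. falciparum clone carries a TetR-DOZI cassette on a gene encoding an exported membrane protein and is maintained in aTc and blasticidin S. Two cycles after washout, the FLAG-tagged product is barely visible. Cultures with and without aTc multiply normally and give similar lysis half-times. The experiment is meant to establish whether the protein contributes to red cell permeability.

Measure both cultures against the unmodified parent before recording a negative result. They may be equally impaired, which comparing them with each other cannot reveal. Normal multiplication in rich medium does not exclude this.

1. Grow the clone on aTc without blasticidin S for about four weeks, because this selection can itself lower permeability.
2. Assay clone and parent at matched stages, each with and without aTc. Convert half-times to permeability using P = 1/half-time.
3. Find P(clone, +aTc)/P(parent, +aTc) first, then P(clone, −aTc)/P(clone, +aTc). Their product is the share of normal permeability left, provided the parent is unaffected by aTc. Attach confidence intervals to each.
4. If only the first ratio is low, record that the clone was defective before washout and that depletion caused no detectable additional loss. Look for the cause with independent clones, a tag-only line and an aTc titration. Failure of extra aTc to help is inconclusive, as toxicity limits the dose.
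5. If washout still changes nothing, test a knockout, using an inducible one if necessary.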